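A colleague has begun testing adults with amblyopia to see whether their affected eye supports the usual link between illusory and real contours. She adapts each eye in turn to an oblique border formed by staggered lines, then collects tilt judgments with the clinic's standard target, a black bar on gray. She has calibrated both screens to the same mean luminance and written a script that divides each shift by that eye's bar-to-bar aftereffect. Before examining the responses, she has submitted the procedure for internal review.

The adaptor is full of lines, while the target screen has none. Although patients are never asked about those lines, removing them can weaken the aftereffect, and luminance calibration does not prevent this. Transfer could appear absent in either eye for reasons unrelated to amblyopia. The script's division leaves this uncorrected, because the bar-to-bar condition keeps its background throughout.

She should rebuild the target screen from the adaptor, using identical lines with the stagger removed, positioned halfway between the original rows, beneath the bar. A second version should stop the lines raggedly short of the bar to check the role of intersections. Her gray screen and a field of short perpendicular lines then provide mismatched comparisons at equal mean luminance.

Each eye needs an unadapted baseline on each background. She should subtract that curve's midpoint from the adapted one and compare backgrounds within the eye, in counterbalanced blocks. Slopes deserve attention too, since clutter can impair amblyopic judgments. Support for this approach is limited, so she should confirm the matching advantage in controls before interpreting a patient's null result.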